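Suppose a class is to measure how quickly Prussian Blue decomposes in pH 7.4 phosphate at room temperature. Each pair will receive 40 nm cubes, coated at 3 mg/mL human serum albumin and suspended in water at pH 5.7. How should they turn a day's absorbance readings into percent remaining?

Each reading is a product, A(t) = W × s × f(t). W is the absorbance at equal dilution in water. The factor s describes a reversible acid-base change that blue-shifts the peak and cuts it by roughly a fifth within seconds. The fraction f(t) starts at one and falls over hours through decomposition.

Dividing by W leaves s in the answer, exaggerating the damage. But the reading immediately after mixing is A(0) = W × s, so A(t) / A(0) = f(t). Each pair should therefore read the phosphate sample at 690 nm at once, hold its pH steady, and plot 100 × A(t) / A(0).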